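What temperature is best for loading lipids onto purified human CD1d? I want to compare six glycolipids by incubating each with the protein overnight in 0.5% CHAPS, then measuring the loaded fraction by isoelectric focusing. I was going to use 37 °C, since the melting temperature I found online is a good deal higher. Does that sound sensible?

It may be, but that number describes someone else's sample. If your CD1d partly unfolds overnight, your ranking could mix up how well lipids load with how well they preserve the protein.

There is reason to look. In 0.75% CHAPS, one scaffolded form of the ancestral SARS-CoV-2 receptor-binding domain melts around 37 °C, although its published value is around 49 °C. Whether detergent, batch, method or other buffer ingredients account for that remains open. Nor do detergent results agree across labs, even in direction.

Split one CD1d batch between loading buffer and the same buffer without CHAPS. Heat both together from 20 to 95 °C, following tryptophan fluorescence. Read where each transition starts, since at the midpoint about half is already unfolded. If the CHAPS sample melts earlier, load below its onset, or use less detergent if everything stays soluble. If it melts no earlier, CHAPS requires no extra cooling, though the onset remains your ceiling.

Finally, compare a mock-loaded sample with a −70 °C aliquot using a conformation-sensitive antibody. Keep your temperature if binding matches, and lower it if binding drops.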